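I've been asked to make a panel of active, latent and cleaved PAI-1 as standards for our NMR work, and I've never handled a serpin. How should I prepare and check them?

Make all three from one batch of wild-type PAI-1, and plan around the active form. It turns latent with a half-life of about 1 to 2 hours at 37 C and neutral pH, but lasts much longer when cold, salty and mildly acidic.

1. Express His-tagged protein in E. coli at about 18 to 20 C. Purify at 4 C by nickel affinity, then promptly by size exclusion into phosphate or acetate near pH 5.6 with 300 to 500 mM NaCl. Flash-freeze the active portion and store at -80 C.
2. For latent protein, incubate at about 0.1 to 0.2 mg/mL, pH 7.4 and 37 C for 24 hours, extending if activity remains. Keeping it dilute limits aggregation. Repurify the monomer.
3. For cleaved protein, treat active material with pancreatic elastase, starting with a small time course near 1:100 enzyme to protein. Stop with PMSF and repurify. Avoid uPA and tPA here, because they mainly form covalent complexes.
4. Check each form by SDS-PAGE with and without a twofold molar excess of uPA. Active protein forms an SDS-stable complex, latent stays near 43 kDa, and cleaved runs about 4 kDa smaller either way. Confirm the cut by mass spectrometry, which cannot distinguish active from latent. A thermal melt can, with active near 50 C and latent nearer 70 C.
5. For NMR, dialyse all three together in the cold into the acidic buffer. Start at 50 to 100 µM and 20 to 25 C with 10% D2O and DSS, using 3 mm tubes to cope with the salt. Assay the active sample before and after acquisition.

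Fresh preps usually contain some latent protein, which also carries into the cleaved sample. Immobilised anhydrotrypsin will select the active fraction if you need higher purity.

For long acquisitions, the stabilised 14-1B variant stays active for days at 37 C. Its four mutations move some peaks, so keep wild type if the standards must match wild-type samples.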